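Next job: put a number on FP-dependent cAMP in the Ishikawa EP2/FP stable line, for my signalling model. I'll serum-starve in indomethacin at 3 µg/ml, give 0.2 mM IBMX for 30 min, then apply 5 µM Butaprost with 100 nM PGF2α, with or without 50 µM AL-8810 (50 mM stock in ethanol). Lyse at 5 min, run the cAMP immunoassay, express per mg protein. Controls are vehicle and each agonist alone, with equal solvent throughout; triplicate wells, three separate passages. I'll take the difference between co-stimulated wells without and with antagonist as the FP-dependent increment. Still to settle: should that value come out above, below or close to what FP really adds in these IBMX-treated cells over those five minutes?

The difference should be close to what FP adds. Both sets of wells share EP2 stimulation, IBMX and solvent, so the subtraction leaves the part that AL-8810 removes. Its affinity for FP is roughly 0.4 µM, so 50 µM should shift the PGF2α curve about a hundredfold and remove most of the response to 100 nM.

Could that much antagonist also inhibit EP2 or the cyclase? That would count some of the Butaprost response as FP-dependent and inflate my number. It would need to compete appreciably with 5 µM of an EP2 agonist, or act downstream, within five minutes. AL-8810 is a PGF2α analogue with good selectivity for FP over EP2, and neither the brief exposure nor the matched 0.1% ethanol gives much reason to expect general suppression. My controls also provide an estimate that involves no antagonist: co-stimulation minus Butaprost alone. Substantial nonspecific inhibition would tend to pull the antagonist wells below Butaprost alone and make the two estimates disagree.

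Any residual FP activity, from incomplete competition or the weak partial agonism of AL-8810, would push the other way and leave my value a little low.

I expect the increment to come out close to the true FP contribution, and slightly below it if anything. I'll calculate it within each passage and give the model the mean and spread of the three values, as cAMP per mg protein over five minutes.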